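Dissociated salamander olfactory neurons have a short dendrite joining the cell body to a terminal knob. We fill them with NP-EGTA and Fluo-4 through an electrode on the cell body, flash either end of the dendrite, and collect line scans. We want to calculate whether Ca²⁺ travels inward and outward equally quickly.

Fluorescence reports Ca²⁺ that escapes capture, and capture rate equals k[Ca²⁺][free chelator], where k is the binding rate constant. Unphotolyzed NP-EGTA is a chelator, so an electrode replenishing it probably drains approaching signals. Apparent speed then depends on electrode position, however accurately concentrations are known.

Therefore, eliminate the reservoir. Load NP-EGTA AM and Fluo-4 AM, flash unpatched neurons, and fit distance against half-rise time, comparing slopes at matched amplitudes within one batch. This reasoning extrapolates from limited hair cell evidence, so check whether any directional difference survives in intact neurons.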